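A cell biologist naturally assumes that heat-inactivated serum still supplies working carrier proteins. Yet with heated serum, less of the signalling protein Wnt3a travels with its carrier, afamin, probably because the carrier is damaged. The medium looks just the same.

Someone surveying worm parasites puts similar faith in the freezer. Stored parasite spores can keep infecting an easy host while failing in a difficult one, probably because they have weakened, whether through freezing or age. So material can survive its handling without keeping all its abilities.

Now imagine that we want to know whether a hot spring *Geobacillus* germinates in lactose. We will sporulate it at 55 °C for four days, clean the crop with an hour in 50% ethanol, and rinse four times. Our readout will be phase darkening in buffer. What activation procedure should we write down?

Many of you will reach for half an hour at 100 °C. Ask which ability might not survive that. The sugar response is our counterpart of carrier binding, and losing it would make us cross lactose off the list, just as the parasitologist crosses off a host.

Now for something no analogy could tell you. These spores need activating, and either ethanol or heat does it. But heat after ethanol drives germination down to 5% or less, despite the rinses.

So choose one. Ours will have had ethanol, and go directly into lactose at 55 °C. Run 100 mM glucose and plain buffer alongside, and score 100–150 spores at zero and four hours.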